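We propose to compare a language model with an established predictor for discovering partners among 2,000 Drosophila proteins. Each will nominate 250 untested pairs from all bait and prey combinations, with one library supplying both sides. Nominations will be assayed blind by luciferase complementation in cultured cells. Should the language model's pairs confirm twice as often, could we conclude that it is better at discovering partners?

Review: Not yet. The models may choose different mixtures of pair types, and the mixture can affect the confirmation rate. Any measure with such a side input rewards whichever group has more of it. Certain dopamine scan scores, for instance, read high in people with small heads, because resizing the image leaves only the brightest core of the target sampled.

With one library on both sides, a model can nominate a protein against itself. Such pairs are positive far more often than others in human two-hybrid data. I would suspect this in flies too, although the size of any gap in this assay must be measured. A doubled rate could then reflect homodimers alone. Blinding is no protection, since the binding would be genuine.

Please compare background rates for random self-pairs and random pairs of different proteins, and count the self-pairs each model nominates. Select the 250 after masking the diagonal, and evaluate self-pairs as a separate experiment. For each type, report positives/(positives + negatives) with confidence intervals, listing failed tests apart. Claim better partner discovery only if the lead holds for different proteins.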